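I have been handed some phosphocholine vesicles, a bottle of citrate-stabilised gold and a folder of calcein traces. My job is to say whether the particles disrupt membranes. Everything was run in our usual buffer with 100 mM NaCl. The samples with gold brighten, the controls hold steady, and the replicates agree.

Those controls tell me that salt alone does nothing, but where is gold without salt? I don't have that condition, so more replicates won't help. These particles can stick to bilayers and bend them at low salt while releasing almost nothing, which means our osmotic balancing could be deciding the answer.

I'll make a sucrose medium of equal osmolarity, buffer and pH, then run one vesicle batch in both media at one particle dose, each with its own blank. If release vanishes in sucrose, I'll call it salt-dependent. If it persists, I can say added salt isn't needed.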